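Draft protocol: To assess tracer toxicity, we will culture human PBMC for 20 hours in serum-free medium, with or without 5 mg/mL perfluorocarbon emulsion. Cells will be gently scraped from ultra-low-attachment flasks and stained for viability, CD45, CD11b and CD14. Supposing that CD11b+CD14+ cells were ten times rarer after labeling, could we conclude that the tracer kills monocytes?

Comments: The draft judges a whole culture from the portion transferred out of it. If a treatment changes what transfers, material left behind appears to have been destroyed. Standard doses of the crosslinker DSP, for example, send most of a fragment of the protein FMRP into a pellet that is normally discarded, probably by tying it into large networks.

Your flask could be that pellet. Labeled monocytes may remain attached, alive but uncounted, or may reach the tube with their CD14 internalized. Both explanations are unproven, but either would make you overstate toxicity.

A tenfold fall would therefore not establish killing. Overnight labeling can depress this fraction about 8- to 17-fold even with your flasks, scraping and unchanged viability, although that range rests on few donors. Please amend the protocol as follows.

1. Budget for 5–12% of the unlabeled frequency, using 5% to set acquisition.
2. Record absolute monocyte yield separately from viability, in paired cultures from several donors.
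3. Inspect the scraped flasks and stain cells released by cold EDTA. Excess live monocytes there would indicate adherence.
4. Add CD64 with HLA-DR. Preserved monocyte numbers with dim CD14 would indicate marker loss.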